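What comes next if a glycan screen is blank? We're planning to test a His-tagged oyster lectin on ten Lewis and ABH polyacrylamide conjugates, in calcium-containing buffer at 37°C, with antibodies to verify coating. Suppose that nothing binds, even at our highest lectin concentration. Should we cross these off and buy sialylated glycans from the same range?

Best answer: Don't cross them off yet, because ten negatives could all stem from one way of presenting the target. A stand-in can contain the right component while lacking the arrangement that makes it recognisable. Some antibodies that neutralise HIV through a sugar site are poorly captured by the isolated envelope subunit, possibly because they prefer the assembled envelope. Their target then gets assigned elsewhere.

Here the polymer conjugate is the stand-in, and moving on could send you away from the right family of sugars. Your coating antibodies can't exclude this, as they needn't approach a glycan the way your lectin does.

A glycan that fails on one carrier can bind on another. Poor accessibility is the suspected reason, and nobody knows how common the problem is. Buy the same ten on human serum albumin and coat both sets side by side at about 10 µg/ml, each with its glycan-free carrier. Titrate at both 4°C and 37°C, and try secretor and nonsecretor saliva too. Confirm any hit by preincubating with soluble conjugate, starting near 400 µg/ml, against a non-binding one. If saliva binds while every conjugate stays blank, leave the candidates listed as unresolved.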